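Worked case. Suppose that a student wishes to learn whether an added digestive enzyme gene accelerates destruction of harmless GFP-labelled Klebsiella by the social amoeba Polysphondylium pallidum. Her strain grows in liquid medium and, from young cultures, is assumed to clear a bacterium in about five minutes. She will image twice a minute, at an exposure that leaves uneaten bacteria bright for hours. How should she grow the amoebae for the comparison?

Photobleaching is the familiar concern, but the lasting brightness of uneaten bacteria disposes of it. The weak point is a benchmark that is already hard to better. As performance approaches the limit of an assay, different abilities yield almost identical scores. Here the unmodified amoeba needs only ten frames, so a useful enzyme might shift the curve too little to be recognised.

She needs a slower control that still eats normally. In Dictyostelium, culture density provides one: sparse cells destroy Klebsiella within 3–5 minutes, but growth to 2–5 × 10⁶/mL stretches the half-life to roughly 17 minutes without evident harm to ingestion. The mechanism is unknown, and Polysphondylium may not respond similarly.

She should therefore test unmodified cells across their growth range, starting with 0.7, 2, 3.5 and 5 × 10⁶/mL if attainable. A suitable culture would show median fluorescence survival of 15–20 minutes and normal crawling and feeding. If she finds such conditions, she should adopt the lowest qualifying density, grow both lines to it, and verify that their uptake rates agree.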